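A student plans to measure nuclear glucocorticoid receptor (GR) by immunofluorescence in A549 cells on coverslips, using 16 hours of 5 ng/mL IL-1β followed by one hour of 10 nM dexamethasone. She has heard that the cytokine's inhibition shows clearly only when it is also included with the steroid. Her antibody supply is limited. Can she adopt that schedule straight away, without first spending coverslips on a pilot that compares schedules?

**1. What is wrong with the usual approach, and does the alternative need a pilot?**

The usual approach replaces the pretreatment medium with steroid alone, which gives no clear drop in nuclear GR and makes active IL-1β look inactive. Supplying the cytokine only during the steroid hour also fails to give a clear drop. Detectable inhibition takes exposure both before and during the challenge. This holds for her cells, doses, times and readout, so she needs no pilot.

**2. How should she treat the coverslips?**

She should assign them to four groups: vehicle, cytokine only, steroid only, and cytokine plus steroid. Both cytokine groups receive 5 ng/mL IL-1β for 16 hours, while the others receive matching medium without it.

Next morning she changes the medium on every coverslip in the same way. The combined group receives 10 nM dexamethasone together with 5 ng/mL IL-1β, which is the step that decides the result. The cytokine-only group receives IL-1β again, the steroid-only group receives dexamethasone, and the vehicle group receives vehicle. After one hour she fixes them, stains for GR and images them all with the same settings.

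**3. What should she calculate and expect?**

For each group she calculates 100 × its nuclear intensity / steroid-only nuclear intensity. The combined group should come out near 70, a drop of about 30%. That expectation belongs only to continuous exposure, so before comparing her value with another protocol's, she should confirm that the media match in both phases.

She should also measure cytoplasmic and total GR in the same images. IL-1β by itself lowers receptor levels, so dimmer nuclei may reflect less receptor as well as impaired transport.

She can go directly to the main experiment, with IL-1β at the same concentration in both the overnight medium and the challenge medium.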